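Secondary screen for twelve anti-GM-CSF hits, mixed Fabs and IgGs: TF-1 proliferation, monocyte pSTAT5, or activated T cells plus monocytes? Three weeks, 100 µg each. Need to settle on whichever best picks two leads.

I'd use monocyte pSTAT5. It measures neutralization directly in a relevant primary cell, needs only a few micrograms, and is brief enough to limit the endotoxin and Fc effects that could distort a mixed panel.

In week one, titrate GM-CSF on fresh PBMCs to find the EC80, often around 0.1 to 1 ng/mL. Preincubate that dose for 30 to 60 minutes with ten fourfold antibody dilutions, starting at 100 nM binding sites. Stimulate for 15 minutes at 37°C, fix, permeabilize in cold methanol and stain, checking beforehand that your CD14 clone tolerates methanol. Include an isotype and a known neutralizer.

Run all twelve on three donors in week two, ranking on IC50 and completeness of inhibition. Compare within each format too, since a close runner-up Fab may improve as an IgG. If the best curves bunch together, lower the GM-CSF, because ligand concentration may be limiting your resolution.

Use week three to confirm the top four against native GM-CSF in activated T cell supernatant, especially if your antigen was unglycosylated. The full coculture has too many other signals for ranking.

TF-1 is the better choice if it's already running and phospho-flow isn't. Wash out the maintenance GM-CSF thoroughly, starve overnight and read at 72 hours.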